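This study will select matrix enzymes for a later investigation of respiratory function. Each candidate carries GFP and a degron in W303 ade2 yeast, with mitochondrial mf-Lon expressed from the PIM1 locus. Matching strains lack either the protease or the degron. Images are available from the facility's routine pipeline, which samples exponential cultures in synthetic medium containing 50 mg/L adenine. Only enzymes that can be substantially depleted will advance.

The natural first step would be to rank candidates by GFP loss in the existing images. That ranking would mostly reflect noise, because mf-Lon degradation in ade2 yeast is detectable only after adenine limitation slows growth. We will therefore treat those images as uninduced baselines and exclude no candidate on their evidence.

Selection will use new cultures, started from fresh colonies in 5 mL of synthetic glucose medium with 19 mg/L adenine. These will shake in 50 mL tubes at 30°C and 180 rpm for 16–18 hours, with no back-dilution.

A batch will qualify for analysis only if the cells have reddened and a parallel tagged GFP reporter has dimmed. This check matters because the adenine dependence has been characterized mainly with reporters, and expression from PIM1 gives weaker degradation than ADH1. Failed batches will be repeated.

Depletion will be calculated as one minus the ratio of background-subtracted GFP with protease to that without, using simultaneous harvests. Candidates with the greatest degron-dependent loss will advance. Their respiratory assays will require confirmed depletion and an identically cultured protease-only control.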